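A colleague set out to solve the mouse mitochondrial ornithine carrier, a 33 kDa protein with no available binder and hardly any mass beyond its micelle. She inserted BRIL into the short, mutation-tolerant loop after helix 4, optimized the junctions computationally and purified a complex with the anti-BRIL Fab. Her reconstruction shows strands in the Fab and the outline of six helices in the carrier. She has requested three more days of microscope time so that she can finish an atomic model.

More images are unlikely to cure this. A crisp Fab beside vague helices suggests bending junctions, which computational design cannot rule out.

She should instead try the nanobody-bound helix 4–5 loop of the related uncoupling protein 1. Guided by superposition, she should substitute the whole segment without linkers and match the surrounding support residues. The nanobody, given a compatible framework, then recruits the universal NabFab and its elbow-stiffening nanobody. The mass is similar, and the expected gain is rigidity.

Success across this family is unproven, so activity assays and pilot density in the carrier should decide.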